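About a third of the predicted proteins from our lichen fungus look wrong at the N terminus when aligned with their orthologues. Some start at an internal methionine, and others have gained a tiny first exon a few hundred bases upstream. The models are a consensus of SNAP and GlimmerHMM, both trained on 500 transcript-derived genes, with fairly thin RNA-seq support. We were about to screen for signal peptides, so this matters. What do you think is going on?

Most likely the predictors are guessing at starts. Start signals are weak, thin RNA-seq barely constrains them, and a consensus won't cancel errors when both programs learned from the same genes. Those genes may also be teaching the mistake, because transcripts truncated at the 5' end yield ORFs beginning at internal methionines. The tiny exons probably arise when a predictor splices out to a convenient upstream ATG, though fungi do have real ones.

Align the 500 training proteins with their orthologues first. If many start late, correct or drop them and retrain. If they look sound, add evidence: align proteins from related fungi with miniprot and weight those heavily in the consensus, or rerun with BRAKER in fungal mode using proteins. Inspect about 20 suspect genes too, keeping tiny exons that have junction reads or conservation behind them. Compare against several orthologues, since their starts may be mispredicted as well.

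Hold off on the final screen, as both errors can hide signal peptides. If you need candidates now, run SignalP on each plausible start per gene and curate those where the call changes. For important genes without orthologues, deeper RNA-seq or 5' RACE is the fallback.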